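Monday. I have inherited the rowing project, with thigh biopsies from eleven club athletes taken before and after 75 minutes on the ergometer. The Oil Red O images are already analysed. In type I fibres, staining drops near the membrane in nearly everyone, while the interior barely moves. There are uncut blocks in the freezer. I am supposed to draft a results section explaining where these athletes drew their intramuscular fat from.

These numbers come from counting pixels brighter than a threshold, so they depend on what the dye lights up and what stands out from the background. Oil Red O has a high background that may bury droplets, and it may colour membrane lipids near the edge. It tends to put too much of the signal at the periphery, and can make a loss throughout the fibre look like a loss at the rim. Agreement among my rowers is no reassurance, because they all got the same stain.

So the draft waits until I have stained the spare tissue with BODIPY 493/503.

I will put each athlete's before and after sections on one slide, fix them, label laminin and fibre type, and give them 20 minutes of BODIPY in the dark. I must book the microscope for no later than the next day, as droplet counts slip with time. Excitation will be 488 nm, and I will record my emission window, probably 570–650 nm, which is thought to favour triglyceride despite lying above the green peak.

For analysis, I need the centre separated from both a 2 µm and a 5 µm rim, with identical thresholds throughout. Content is 100 × stained area / region area, and I want droplet size and density alongside it. Thirteen fibres per type per biopsy is my starting minimum, to be checked by repeated subsampling of a bigger pilot. Following the same fibres through serial sections will give me the coefficient of variation (100 × SD / mean) that any change must exceed. Then I will test region by time, since significance in just one region does not establish a difference between them.

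The case for BODIPY is fairly thin, so electron microscopy would be a useful independent check. If the blocks prove unusable, I will write only that peripheral staining fell and that central depletion could have gone undetected.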